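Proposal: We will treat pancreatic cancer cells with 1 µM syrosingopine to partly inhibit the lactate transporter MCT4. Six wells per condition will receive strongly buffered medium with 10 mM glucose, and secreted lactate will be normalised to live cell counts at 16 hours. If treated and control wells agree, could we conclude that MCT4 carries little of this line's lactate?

Review: Unequal growth is the obvious concern, but your cell counts address it. Mine is that you are judging an exit by the traffic through it long after narrowing it. Whatever is still being made piles up behind a restriction and pushes harder, until outflow can again equal production.

Here, rising cytoplasmic lactate could drive the usual output through the remaining transporters, and you would dismiss the cell's main export route. Pancreatic lines can sustain output with about a tenth of their normal permeability. Findings differ between labs, however, and output can stay low in breast and osteosarcoma lines, so check yours.

Please measure permeability directly. Load cells with the pH dye cSNARF1, equilibrate them with 30 mM lactate for five minutes, and switch rapidly to lactate-free solution, keeping the drug present. Multiply the initial rate of pH rise by separately measured intrinsic buffering capacity, then divide by the product of internal proton and lactate concentrations. Compare this with output slopes after any early lag, tracking intracellular pH because acidification slows glycolysis by itself. Unchanged output with clearly reduced permeability would mean that the drug worked and the cells compensated.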